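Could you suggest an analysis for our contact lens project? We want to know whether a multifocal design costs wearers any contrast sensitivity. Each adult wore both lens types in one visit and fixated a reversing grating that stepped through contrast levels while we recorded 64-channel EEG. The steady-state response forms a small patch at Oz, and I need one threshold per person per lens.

Repair bad channels, then subtract the mean of Oz, O1, O2, POz and Iz from every channel before estimating thresholds. The usual whole-head average leaves shared posterior background activity largely intact. This small reference acts as a Laplacian, turning Oz into 0.8 × (Oz − mean of its four neighbors). With a patch as compact as yours, it can cancel proportionally more noise than response, giving higher z-scores and more repeatable contrast thresholds despite smaller amplitudes. Confirm the gain by comparing z-scores and agreement between repetitions under both references.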